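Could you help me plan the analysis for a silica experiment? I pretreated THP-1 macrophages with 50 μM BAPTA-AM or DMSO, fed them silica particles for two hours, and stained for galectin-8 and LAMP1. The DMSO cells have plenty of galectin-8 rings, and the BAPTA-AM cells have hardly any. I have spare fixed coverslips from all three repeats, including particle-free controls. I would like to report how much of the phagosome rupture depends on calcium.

Galectin-8 recruitment can itself require local Ca²⁺ leakage, so BAPTA-AM can erase the rings while phagosomes still rupture. Subtracting particle-free controls cannot correct that.

Stain your spare coverslips for galectin-3, galectin-8 and LAMP1. Use galectin-3 to compare damage, because its recruitment survives chelation, and check that the DMSO response is clear and unsaturated. Segment each channel independently. For each treatment and repeat, calculate mean galectin-3-positive compartments per cell with silica minus the mean without it. Compare these differences, paired by repeat.

Report galectin-8 separately, including the fraction of galectin-3-positive compartments carrying it. If galectin-8 falls while galectin-3 holds or rises, suspect failed recruitment. The evidence for this dependence comes from bacterial damage, so your co-stain tests whether it extends to silica. In new runs, include 50 μM EGTA-AM, a slower chelator expected to spare recruitment.

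If both galectins fall, confirm protection by measuring release of preloaded dextran. Use dextran for small lesions too, since galectin-3 favours extensive damage.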